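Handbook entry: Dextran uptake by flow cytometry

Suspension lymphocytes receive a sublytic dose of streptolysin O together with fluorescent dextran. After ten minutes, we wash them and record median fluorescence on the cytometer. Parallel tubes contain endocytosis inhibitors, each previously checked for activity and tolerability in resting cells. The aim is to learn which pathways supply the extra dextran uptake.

1. Prepare vehicle, drug, toxin and drug-plus-toxin tubes, because individually tolerated agents may damage cells together and hide inhibition. This is only a possibility in lymphocytes until you check.

2. Include propidium iodide during uptake. Calculate positive cells divided by total cells before viability gating, which would conceal injury.

3. Repeat at lower toxin doses. Interpret only those with stimulated uptake, under about 5% positive cells and no added damage from the drug, since failed inhibition amid rising injury cannot identify a route.

4. If no dose qualifies, replace the inhibitor.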